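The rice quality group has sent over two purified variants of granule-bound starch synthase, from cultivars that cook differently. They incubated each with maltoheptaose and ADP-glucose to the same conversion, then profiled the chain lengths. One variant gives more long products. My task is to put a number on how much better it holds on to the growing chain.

Before ranking them, I have to ask whether that variant simply prefers longer acceptors. Maltoheptaose has seven units (DP7), and its first product has eight. In barley, that single step brings about three times the activity and an apparent switch to processive action. I cannot assume rice has the same threshold, but a bigger rate jump alone could explain the extra long products.

Each variant therefore needs its own rate series across lengths, at one subsaturating molarity. I will pick an acceptor beyond both variants' jumps, probably DP10, and run maltotriose in parallel long enough to reveal where chains accumulate.

For each protein, its relative rates k go into dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), predicting molar concentrations if every addition ends in release. I will compare both time courses with that prediction at equal glucose incorporated, checking sensitivity to unmeasured long-chain rates. Samples after donor depletion are out, since reversal can reshuffle lengths.

The number I send back will be the fraction of DP10's products with multiple additions, extrapolated to zero conversion, and labeled as applying to that length.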